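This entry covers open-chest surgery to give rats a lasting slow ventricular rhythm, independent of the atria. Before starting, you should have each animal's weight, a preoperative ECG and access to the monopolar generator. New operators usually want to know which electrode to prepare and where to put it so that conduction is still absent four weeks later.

Lasting AV block does not require puncturing the heart.

1. Choose a smooth, blunt tip about 0.8 mm wide, because a 2 mm tip usually contacts the aorta and causes lethal hemorrhage.
2. Set it between the aortic root and the neighboring fat pad, clear of the vessel, because coagulation here reaches the node.
3. Stay on the surface while applying current, because embedded needles adhere and rip the muscle on removal.
4. Verify survival and four-week block in a small first group, because outcomes vary between laboratories.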